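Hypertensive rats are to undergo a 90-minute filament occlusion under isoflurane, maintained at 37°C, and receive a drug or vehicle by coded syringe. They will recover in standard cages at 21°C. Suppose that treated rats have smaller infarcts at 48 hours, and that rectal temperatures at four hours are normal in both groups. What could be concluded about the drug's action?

Model answer: Normal values at two times do not establish normality between them, particularly when assistance was withdrawn at the first. A temporarily weakened regulator allows an excursion that later disappears, although its consequences remain.

Here the excursion would be brain-protecting hypothermia. The drug reduces infarcts under these conditions, but it might do so by deepening the cooling or, more speculatively, only in combination with it. Protection at normal temperature has not been shown.

Rats recovering from isoflurane at 21°C can reach about 34.5°C after 45 minutes, even on vehicle, probably because thermoregulation recovers after consciousness. A dip after stroke is likely, and fever cannot be presumed to cancel it. Repeat with cages half over 37°C mats for six hours and five-minute logging for 24. Compare minima and time below 36°C, checking absolute values, since matched groups could both be cold.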